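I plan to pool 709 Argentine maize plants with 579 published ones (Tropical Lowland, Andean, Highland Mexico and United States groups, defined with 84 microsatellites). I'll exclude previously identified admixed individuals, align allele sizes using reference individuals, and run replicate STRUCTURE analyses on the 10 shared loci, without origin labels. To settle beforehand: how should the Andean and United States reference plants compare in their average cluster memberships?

The signal starts as allele frequency differences between the reference groups. Andean and United States maize lie near opposite ends of the crop's geographic differentiation, with long separate histories and substantial drift. Removing admixed individuals leaves the clearest representatives, which sharpens that contrast.

The largest loss of information comes when 84 loci become 10. To merge these two groups, the retained loci would have to miss nearly all of their divergence. That is unlikely, because maize microsatellites carry many alleles and the divergence is spread across the genome. Individual memberships will get noisier, and closer pairs, such as Highland Mexico and the United States or Tropical Lowland, may blur. Group averages will retain the strong Andean contrast.

At allele alignment, a sizing error could turn one allele into another and separate your plants from the published ones. However, both reference groups come from the published set, so a shift between datasets would not erase the differences between them, and your reference individuals should correct it anyway.

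At clustering, the 709 Argentine plants will influence where the clusters form and may claim some for themselves. At K = 2, this could put otherwise distinct reference groups together, but the constraint should ease with another cluster or two. Any northwestern Argentine highland plants will probably reinforce the Andean cluster. Before the final averaging, match cluster labels across runs, since the numbering is arbitrary.

You should expect clearly different average membership profiles. Andean plants should have most of their membership in one cluster, roughly 0.7 to 0.9 at moderate K, while United States plants should have little in that cluster and most in another, possibly shared with Highland Mexico. Memberships will be less clean than with 84 loci, but the separation should recur across runs. It is a sensible positive control, and if it fails at moderate K, check allele coding and convergence first.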